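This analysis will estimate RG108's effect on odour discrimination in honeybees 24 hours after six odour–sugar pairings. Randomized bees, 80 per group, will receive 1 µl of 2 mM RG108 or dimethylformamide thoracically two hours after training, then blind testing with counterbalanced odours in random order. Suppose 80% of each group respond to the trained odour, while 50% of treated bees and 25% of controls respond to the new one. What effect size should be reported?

Let's put the four numbers on the board. Among controls, 64 of 80 bees respond to the trained odour and 20 to the new one, a gap of 55 percentage points. Among treated bees, the counts are 64 and 40, a gap of 30 points. Discrimination is that gap, so our effect is the difference between the two gaps.

Could RG108 simply make bees readier to extend the proboscis, or blunt their sense of smell? It arrives two hours after training, so it can't have altered how they perceived odour or sugar during learning. Any such effect would have to persist for about 22 hours and be large enough to double responses to the new odour. A general rise that tripled the odds of responding, as seen for the new odour, would take the trained response from 80% to about 92%, while a general loss of smell should lower it. We see neither. A ceiling among learners or a selective perceptual change isn't strictly excluded, but nothing here points to one, and it would affect the explanation more than the measured effect. Randomization, the vehicle group and counterbalancing cover handling, solvent and odour preference.

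For uncertainty, we need to remember that each bee supplies both responses. We score each as trained response minus new response and compare the group means. The exact interval needs those paired records, but if nearly every bee responding to the new odour also responds to the trained one, the standard error is roughly 7.6 points.

We should report that RG108 reduced discrimination by 25 percentage points, from 55 to 30, with a rough 95% confidence interval of 10 to 40 points under that assumption. Alongside it, we should state that trained-odour responding was 80% in both groups, while new-odour responding rose from 25% to 50%, a risk ratio of 2. The likeliest reading is greater generalization, meaning a less odour-specific memory, with no detected loss of the trained response.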